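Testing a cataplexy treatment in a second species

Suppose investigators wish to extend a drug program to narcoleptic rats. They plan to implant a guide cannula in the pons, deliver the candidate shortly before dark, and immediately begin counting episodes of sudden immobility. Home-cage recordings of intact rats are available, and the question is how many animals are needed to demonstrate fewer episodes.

The number should come from implanted rats receiving vehicle. In mice lacking both orexin receptors, pontine cannulation with a recent vehicle infusion can almost eliminate such episodes. In rats this is a risk to check, since planning from intact animals could leave too few events to reveal a benefit.

Observe four to six regularly affected rats before surgery, after recovery alone and after vehicle, ideally twice per stage. If episodes remain plentiful and steady, size a drug-versus-vehicle crossover from that rate without further discount. If they remain scarce, dose by another route.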